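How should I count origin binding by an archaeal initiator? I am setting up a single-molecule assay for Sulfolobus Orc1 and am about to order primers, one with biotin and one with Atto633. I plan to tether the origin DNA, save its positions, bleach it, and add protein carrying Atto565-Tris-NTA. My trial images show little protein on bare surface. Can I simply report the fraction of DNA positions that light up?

Change the labeled primer first. Atto633 reportedly attracts Atto565-Tris-NTA, which would mimic binding precisely at your DNA positions, and bleaching leaves remnants that might still stick. Add a unique restriction site about six bases from that primer's 5′ end. Map with minimal bleaching, digest in the chamber, wash, and exclude spots that stay fluorescent. Only then add Orc1 and score the drift-corrected positions. The evidence is thin, so compare cut and uncut control DNA using labeled protein and free label. If they match, you can skip digestion.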